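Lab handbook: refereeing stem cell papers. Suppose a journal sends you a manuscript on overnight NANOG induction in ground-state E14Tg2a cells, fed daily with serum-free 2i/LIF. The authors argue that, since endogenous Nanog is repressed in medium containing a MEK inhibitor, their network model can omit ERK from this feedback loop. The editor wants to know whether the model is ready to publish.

1. Question the omission. CHIR99021 raises phosphorylated ERK (pERK), which reappears about 8 hours after feeding in this medium.
2. Request induced and uninduced cultures adapted to serum/LIF with and without 1 µM PD0325901. Alone, this inhibitor suppresses pERK for 24 hours and abolishes Nanog autorepression, so the test is needed whatever sustains repression in 2i.
3. Request pERK and total ERK blots in all three media, 2 and 24 hours after feeding, because labs get differing results.
4. Recommend major revision, with acceptance of the model conditional on these experiments.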